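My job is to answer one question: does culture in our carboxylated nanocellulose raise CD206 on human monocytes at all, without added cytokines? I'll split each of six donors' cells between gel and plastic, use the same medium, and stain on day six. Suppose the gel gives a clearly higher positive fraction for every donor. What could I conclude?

Donor variation is the obvious objection, but each donor supplies both conditions.

I am also using just one member of a chemical class, and cells can respond unequally to materials of like charge. For unknown reasons, carboxylated fibrils give about 40% CD206-positive cells, where phosphorylated ones give about 80%. That would mislead me if I were estimating the best attainable yield or speaking for all anionic gels.

My question, however, concerns this gel alone. It may well be a weaker inducer, but a larger increase elsewhere can't cancel an increase here. I could conclude that culture in our gel raises CD206 relative to plastic. I'll use the carboxylated stock as planned and report the paired differences.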